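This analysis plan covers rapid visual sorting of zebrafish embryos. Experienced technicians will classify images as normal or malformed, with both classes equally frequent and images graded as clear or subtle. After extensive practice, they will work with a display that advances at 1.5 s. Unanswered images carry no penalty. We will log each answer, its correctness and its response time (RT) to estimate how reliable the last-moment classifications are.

We provisionally expect few unanswered images and accuracy sinking gradually to roughly chance at 1.5 s for both grades. A learned window can lead observers to accept ever weaker evidence, so treating it as a passive cutoff could substantially overstate late reliability. Support comes from motion tasks and varies across laboratories, so we will test whether it extends to embryos.

1. We will tally omissions per technician and grade.
2. For each, we will fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0) to trial correctness, with b1 ≥ 0 and a chosen from a grid to minimize squared error.
3. The primary outcome will be fitted accuracy at 1.5 s with its group confidence interval. A final-bin average would be inflated by earlier answers.
4. We will infer a falling evidence requirement only if steep decline, near-chance final accuracy and rare omissions coincide.
5. We will withhold the extrapolated endpoint if misses are frequent, the RT tail is irregular or the regression falsely reaches chance on simulated fixed-bound diffusion data.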